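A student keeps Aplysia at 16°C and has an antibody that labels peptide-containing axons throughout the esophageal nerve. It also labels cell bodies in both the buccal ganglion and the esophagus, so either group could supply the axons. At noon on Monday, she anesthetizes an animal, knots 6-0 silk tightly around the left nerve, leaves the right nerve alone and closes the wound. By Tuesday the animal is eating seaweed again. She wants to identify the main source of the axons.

**1. When should she fix the nerves, and why?**

She should fix at noon on Thursday, after 72 hours. Fast transport makes Tuesday tempting, but the expected pileup of peptide may not occur. The useful change is fading in axons separated from their cell bodies, which probably requires degeneration. Tuesday is likely to show nothing, and Wednesday is undependable.

**2. Suppose the left nerve is then brighter on the gut side of the knot. What should she check?**

She should compare each segment, along its length, with the right nerve, because contrast at the knot could mean either gain or loss. If the ganglion segment has dimmed while the gut segment looks normal, most of the cell bodies are peripheral. Any fibers still visible could be central in origin or incompletely degenerated.

**3. What if both nerves look alike?**

She cannot assign a source. Three days is a starting point with slender evidence behind it, and her peptide may need longer. She should try a later day and combine biocytin backfills with immunostaining in several preparations.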